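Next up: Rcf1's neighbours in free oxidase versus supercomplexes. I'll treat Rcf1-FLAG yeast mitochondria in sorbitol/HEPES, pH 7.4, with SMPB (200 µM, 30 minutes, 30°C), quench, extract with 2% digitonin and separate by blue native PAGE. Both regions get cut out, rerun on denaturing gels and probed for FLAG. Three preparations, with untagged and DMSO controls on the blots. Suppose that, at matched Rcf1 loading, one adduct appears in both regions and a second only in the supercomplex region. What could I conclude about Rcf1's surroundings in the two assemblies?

Let's follow the order of events. SMPB links a lysine to a cysteine roughly a nanometre away while the membranes are intact, so we record proximity before digitonin can rearrange anything. The untagged and DMSO controls establish that the shifted bands depend on both Rcf1-FLAG and crosslinker.

Could crosslinking scramble our gel regions? It would have to join or disrupt enough complexes to move an appreciable share of Rcf1 between them. At 200 µM, with a suitably placed cysteine required, we expect only partial linking, mostly within existing assemblies. Heavy aggregation would give smearing or material stuck in the wells, which we'd notice when cutting the native gel. Distortion large enough to create this pattern is unlikely.

Could the second adduct simply be too faint in free oxidase? Matched Rcf1 loading and the shared adduct argue against poor recovery or detection there.

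We could conclude that Rcf1 probably keeps one neighbour in both assemblies and has an additional crosslinkable contact in supercomplexes, so its local surroundings differ. That contact could be a complex III subunit, another associated protein, or an oxidase subunit whose reactive residue has shifted into reach, so the partner needn't be absent from free oxidase. Naming either partner would take mass spectrometry or a band shift on tagging a candidate.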